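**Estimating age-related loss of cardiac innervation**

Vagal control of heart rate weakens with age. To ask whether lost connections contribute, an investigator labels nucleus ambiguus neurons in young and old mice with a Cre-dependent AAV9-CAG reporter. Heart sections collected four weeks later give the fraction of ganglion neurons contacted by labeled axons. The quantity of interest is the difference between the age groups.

This comparison requires both groups to reach collection in good health. AAV delivered to the ventrolateral medulla can cause sudden toxicity after two to three weeks, so using concentrated stock for brighter axons risks comparing unrepresentative survivors. Dilute the vector, usually tenfold, to 1–2 × 10¹² vg/ml, inject 50 nl at each of three sites along the nucleus, and detect fibers by immunostaining. Because no safe threshold is established, first follow pilot animals of both ages for all four weeks, with daily health checks and predetermined humane endpoints.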